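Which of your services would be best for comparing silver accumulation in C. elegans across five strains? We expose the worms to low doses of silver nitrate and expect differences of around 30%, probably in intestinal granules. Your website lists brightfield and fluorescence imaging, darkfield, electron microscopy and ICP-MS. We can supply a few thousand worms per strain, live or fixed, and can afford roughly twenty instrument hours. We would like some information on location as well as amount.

I would use ICP-MS for the amount, with darkfield and brightfield imaging for location. ICP-MS can resolve a 30% difference with good replication, whereas image intensity also depends on particle size and chemical form.

Aim for five or six independently grown and exposed batches per strain, each with about 500 synchronised worms, plus unexposed controls. Send a pilot sample first to confirm that this is comfortably above our quantification limit. Supply them live, since fixation can leach silver. Wash in chloride-free solution rather than M9, allow a standard 30 to 60 minutes for gut clearance, wash again and keep the final wash as a blank. Count the worms before nitric acid digestion, and normalise to size or protein too if the strains grow differently.

I would allow about six hours for ICP-MS including the pilot, eight for imaging around twenty coded worms per strain, and six in reserve. Gut granules scatter light and autofluoresce naturally, so image unexposed worms of every strain. Take darkfield and brightfield pictures before any fluorescence, as UV can darken silver deposits. That darkening might help locate pale deposits, though it is unproven in worms, so try about 10 seconds through the DAPI filter on spare fixed worms with and without silver, and treat every strain identically if it helps.

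Low doses may leave nothing visible, in which case silver enhancement of fixed worms can reveal the distribution. Otherwise, spend the reserve on electron microscopy with EDS for the two most different strains, to check that the granules contain silver.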